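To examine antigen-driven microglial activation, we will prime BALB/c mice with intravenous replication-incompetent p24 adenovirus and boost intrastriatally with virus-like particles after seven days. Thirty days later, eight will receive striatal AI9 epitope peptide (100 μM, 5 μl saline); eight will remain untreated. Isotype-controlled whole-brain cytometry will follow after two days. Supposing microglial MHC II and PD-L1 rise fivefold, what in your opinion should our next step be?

This prime and boost should leave p24-specific resident memory CD8 T cells in the brain. AI9 presented on MHC I would prompt them to release interferon-γ within hours, which strongly induces both MHC II and PD-L1 on microglia. The markers and timing fit that sequence.

Because the controls are untreated, the needle and fluid also differ between groups. However, injection injury mainly activates microglia near the track, whereas the cytometry pools the whole brain. If roughly 5% of microglia were affected, they would need about an eightyfold increase to raise overall expression fivefold. A small sterile wound is unlikely to do that to both markers in two days, so peptide-driven recall is much the better explanation.

The next step is to test that mechanism. Repeat the AI9 challenge with interferon-γ blockade or control antibody, using an irrelevant H-2Kd-binding peptide as the specificity baseline, and measure early interferon-γ production in AI9-specific brain CD8 T cells. Blockade should remove much of the microglial response.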